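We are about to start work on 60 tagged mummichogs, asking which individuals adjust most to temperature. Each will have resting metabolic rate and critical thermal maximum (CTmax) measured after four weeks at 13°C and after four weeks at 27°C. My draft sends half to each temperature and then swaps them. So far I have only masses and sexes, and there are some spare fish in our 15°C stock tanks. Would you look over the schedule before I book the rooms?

Run all 60 at 13°C first, then give them four weeks at 27°C.

In killifish, earlier warm acclimation and testing can leave CTmax about 1°C higher, and metabolism lower, after a month in the cold. Earlier cold seems to leave warm readings alone. Your warm-first half would therefore look less flexible in tolerance and more flexible in metabolism. Averaging the halves only halves that bias, and your ranking would partly reflect room assignment.

Measure metabolism before CTmax each time. Hold some spares at constant temperature and test them on both dates to reveal time and retesting effects. Score CTmax as warm minus cold, and mass-corrected metabolism as log2(warm/cold).

If you must swap groups, allow six to eight weeks for the warm-to-cold leg. Fit `trait ~ temperature * order + log(mass) + sex + (1 | fish)`, logging metabolism, contrast the orders at each temperature, and rank fish within their order group.

These precautions are reasoned rather than tested, so check that cold readings have plateaued by sampling different spares with matching histories each week.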